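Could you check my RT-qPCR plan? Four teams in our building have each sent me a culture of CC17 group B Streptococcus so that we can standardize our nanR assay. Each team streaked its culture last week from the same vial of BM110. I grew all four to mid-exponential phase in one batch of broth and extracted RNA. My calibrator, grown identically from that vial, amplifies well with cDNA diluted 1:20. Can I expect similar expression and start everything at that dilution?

Isolates of one clonal lineage can express a gene differently when they carry different restriction-modification systems, because methylation can alter transcription. That matters when BM110, which lacks SagCOH1II, stands in for independent CC17 isolates, most of which have the system and make more nanR RNA.

Your cultures and calibrator all came from one vial last week, so they share the same systems and this bias does not arise. Go ahead at 1:20, include your usual no-template and no-reverse-transcriptase controls, normalize to validated reference genes, and expect relative expression near one.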